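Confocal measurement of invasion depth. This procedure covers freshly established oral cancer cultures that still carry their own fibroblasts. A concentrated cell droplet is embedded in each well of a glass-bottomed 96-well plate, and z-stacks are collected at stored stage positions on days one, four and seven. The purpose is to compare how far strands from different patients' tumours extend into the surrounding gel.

1. Prepare 4 mg/mL Matrigel without collagen I. Although collagen is the customary way to encourage invasion, resident fibroblasts contract it, often ruining the gel around day five. Depths then reflect gel movement.
2. Harvest DMEM/F12 with 10% fetal bovine serum from cancer-associated fibroblasts at 80–90% confluence. Centrifuge, filter at 0.22 µm and store pooled at −80°C, so that all patients' cultures receive one batch.
3. Blend this 1:1 with complete Endothelial Cell Growth Medium 2. The blend supplies the invasive stimulus that Matrigel with ordinary serum medium lacks.
4. Let 30 µL of gel set for two hours to form a base. Overlay 10 µL and inject 5,000 cells in 5 µL centrally while it is liquid, because scattered cells form only small structures.
5. Feed with the blend. Every two to three days is a sensible but unvalidated interval.
6. Check gel height and edges in untreated wells from every patient through day seven. Support for this recipe comes from few cultures, and depth measurements need their own validation.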